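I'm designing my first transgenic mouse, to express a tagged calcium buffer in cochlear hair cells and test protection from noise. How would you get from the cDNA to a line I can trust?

I'd knock a CAG-lox-stop-lox cassette into Rosa26 and activate it with a hair cell Cre. This avoids the position effects of random insertion and the weak outer hair cell expression of many short promoters. The standard Myo7a promoter, for example, follows an isoform that is scarce in basal outer hair cells, so it would largely miss cells you want to protect. Allow 12 to 18 months.

1. Add a Kozak sequence and a small tag such as HA, away from the calcium-binding sites. Check expression and calcium buffering in cultured cells.
2. Sequence the whole construct and have your core target it by CRISPR, ideally on a Cdh23-corrected C57BL/6 background, since ordinary B6 mice lose high-frequency hearing early.
3. Breed two or three founders, confirming both junctions, the insert and single-copy integration in their offspring. Backcross at least twice.
4. Cross to Myo15-Cre for both hair cell types, or Prestin-CreERT2 for inducible outer hair cell expression. Avoid Gfi1-Cre, which itself causes progressive hearing loss.
5. Stain for the tag from apex to base at your exposure age, scoring inner and outer hair cells separately and checking Cre-negative mice for leak.
6. Measure baseline ABRs and DPOAEs, because extra buffering could alter hearing. Freeze sperm once the line passes.

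Pilot the noise on controls, starting around 8 to 16 kHz at 100 dB SPL for two hours. Then compare roughly ten mice per genotype and sex, blinded and including Cre-only littermates, with thresholds and hair cell and synapse counts at two weeks.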